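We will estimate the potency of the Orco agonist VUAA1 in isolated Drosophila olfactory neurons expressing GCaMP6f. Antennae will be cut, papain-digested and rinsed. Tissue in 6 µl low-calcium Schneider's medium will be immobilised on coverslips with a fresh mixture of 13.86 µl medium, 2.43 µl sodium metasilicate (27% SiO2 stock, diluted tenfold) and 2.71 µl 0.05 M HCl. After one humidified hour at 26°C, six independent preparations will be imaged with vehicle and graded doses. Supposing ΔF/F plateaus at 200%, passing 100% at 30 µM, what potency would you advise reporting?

Half of your 200% plateau is 100%, so the midpoint falls at 30 µM, provided the vehicle response is near zero. What matters is whether the preparation or the indicator makes that midpoint misleading.

The embedding mixture deserves a thought because silicate stock is alkaline, and your HCl, about 5 mM in the final 25 µl, neutralises only part of it. However, the stock ends up diluted about a hundredfold, the medium's amino acids and phosphate absorb some of the remaining base, and such a small, porous gel should equilibrate quickly with the imaging solution. A spare drop will tell you the pH during setting. Serious injury would tend to give bright resting cells with weak responses, which fits poorly with a graded threefold rise in fluorescence.

GCaMP6f could also saturate before the receptors do, moving the midpoint to a lower dose. Its full range is much larger than threefold, though, so resting calcium would have to be quite high for 200% to be its ceiling. Nothing here indicates that. Calcium fluorescence is still an indirect, nonlinear measure of channel opening, so the value describes the cellular response and should not be presented as binding affinity.

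I would report an apparent EC50 of about 30 µM (pEC50 about 4.5) for the VUAA1-evoked calcium response in these embedded neurons, with a maximum ΔF/F of about 200%. Give the Hill slope and confidence interval from vehicle-corrected fits across your six preparations.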